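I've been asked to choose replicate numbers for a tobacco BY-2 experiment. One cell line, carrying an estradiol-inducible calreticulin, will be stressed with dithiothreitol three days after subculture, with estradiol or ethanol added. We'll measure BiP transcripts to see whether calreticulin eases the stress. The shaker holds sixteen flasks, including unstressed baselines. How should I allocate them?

The protein never appears without its inducer. Whatever is used to supply an agent can have effects of its own, and replication only measures the mixture more precisely. I'm reminded of yeast with disrupted sphingolipid synthesis, where α-synuclein spots look specific until an ordinary fluorescent protein, anchored to the membrane, forms spots too.

Here, any suppression by estradiol would pass for protection by calreticulin. In Arabidopsis stressed by the metabolite MEcPP, estradiol can dampen unfolded protein response markers without any estradiol-inducible construct. For tobacco and dithiothreitol that's only a suspicion, but I can check it.

Provided the stress response is established, parental cells take the baseline flasks. I'll stress both lines, with and without estradiol, at four flasks per group, and estimate calreticulin's effect from the line × estradiol interaction.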